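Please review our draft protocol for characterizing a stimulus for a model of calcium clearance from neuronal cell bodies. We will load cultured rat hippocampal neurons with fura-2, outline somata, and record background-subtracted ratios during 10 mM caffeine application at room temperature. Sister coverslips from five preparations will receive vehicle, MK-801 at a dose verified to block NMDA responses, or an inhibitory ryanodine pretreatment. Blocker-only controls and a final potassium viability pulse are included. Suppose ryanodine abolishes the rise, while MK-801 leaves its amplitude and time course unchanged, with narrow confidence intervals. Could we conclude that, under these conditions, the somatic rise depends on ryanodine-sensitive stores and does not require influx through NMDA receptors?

Your conclusion has two parts, and the first depends on the caffeine response being a real calcium signal that ryanodine removes specifically. Millimolar caffeine can affect indicator fluorescence directly, but an optical artifact should persist after ryanodine, whereas your rise disappears. Dead or unresponsive cells could also give a flat trace, but the potassium pulse tests that, and the blocker-only controls would reveal a shifted baseline. Whether ryanodine shuts the channels or locks them partly open and drains the stores, losing the response supports dependence on those stores.

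The most plausible way for the second part to mislead is that MK-801 needs open channels to act. Caffeine can promote glutamate release, so some calcium might enter through NMDA receptors before the block develops. However, your dose is verified to block NMDA responses, and receptors active enough to sustain a somatic rise over seconds would become blocked as they opened. That should reduce or shorten the response, and you find both amplitude and time course unchanged within narrow intervals. Sister coverslips across five preparations also make culture differences an unlikely explanation.

Bath magnesium or room temperature might limit the NMDA contribution, and somatic measurements could miss dendritic events, but you have restricted the claim to the soma under these conditions. Likewise, secondary entry through other calcium channels remains possible without contradicting it, since you do not claim that stores supply every ion.

Yes, those results would support your conclusion as worded, with little risk of misattributing the rise. Go ahead with the protocol as drafted.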